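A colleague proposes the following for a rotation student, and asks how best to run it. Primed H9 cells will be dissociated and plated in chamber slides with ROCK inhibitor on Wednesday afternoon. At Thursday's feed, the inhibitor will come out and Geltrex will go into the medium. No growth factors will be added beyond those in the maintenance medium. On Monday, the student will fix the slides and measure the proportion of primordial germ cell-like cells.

Folding the overlay into the first feed is the usual choice, but expect Monday's slides to hold mainly epiblast-like cysts or amniotic tissue, and quite possibly none of the target cells. An overlay begun 2 hours after plating produces a few percent germ cell-like cells by day 3. Earlier addition is a likely cause rather than a proven one, because the endpoint and the overlap with inhibitor change too.

I would revise Wednesday. Plate all chambers from one tube, at 30,000 cells/cm² on 1% Geltrex, in mTeSR plus 10 µM Y-27632. After 2 hours, give half of them 4% Geltrex with the inhibitor retained. At 24 hours, move all chambers to inhibitor-free 4% Geltrex medium and feed with it daily.

Fix slides from each half on Saturday and Monday. Have the student report the share of nuclei carrying TFAP2C, NANOG and SOX17 together. Should the Thursday group catch up, its induction was only delayed. Should the Wednesday group clearly lead both times, make that complete schedule the lab protocol.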